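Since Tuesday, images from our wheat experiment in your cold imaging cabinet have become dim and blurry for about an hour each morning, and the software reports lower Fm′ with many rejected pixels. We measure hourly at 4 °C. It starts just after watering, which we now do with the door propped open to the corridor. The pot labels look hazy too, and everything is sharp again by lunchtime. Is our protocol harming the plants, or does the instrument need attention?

This is almost certainly condensation on the lens or camera window, and the instrument is unlikely to need repair. Propping the door open lets warmer, moister corridor air reach glass at 4 °C, which fogs and then slowly clears. The hazy labels are the giveaway, because nothing in the plants' physiology could blur them. Fog dims and scatters the signal, which explains the lower Fm′ and rejected pixels. Nothing you describe suggests harm to the wheat.

Go back to keeping the door closed as much as possible. Water immediately after a measurement, so that any mist has the longest time to clear, and use water chilled to 4 °C, since warm water adds vapour and warms the roots. If the job takes more than a couple of minutes, feed the trays through tubing from outside, if there is an access port.

To confirm it, image a label and a piece of fluorescent plastic before and after watering with the door open, and shine a torch across the camera window to look for mist. Repeat the next day with the door kept shut. If both targets stay sharp and the signal holds steady, you have solved it. Let the glass clear by itself, as wiping can smear it or damage coatings.

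If fogging continues, empty any standing water and check that the drain is clear, the fan runs and the door seals. Ask for a service if moisture appears behind the glass or the haze stops clearing, since that suggests damp inside the camera housing.

Exclude the affected readings since Tuesday, including ΦPSII and NPQ, using label sharpness and rejected pixel counts to decide which to drop. Ratios do not reliably cancel fog, and NPQ will be falsely high if a foggy Fm′ is compared with a clear Fm. Check too whether any dark reference Fm was taken during the haze, because that would affect every NPQ value calculated from it.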